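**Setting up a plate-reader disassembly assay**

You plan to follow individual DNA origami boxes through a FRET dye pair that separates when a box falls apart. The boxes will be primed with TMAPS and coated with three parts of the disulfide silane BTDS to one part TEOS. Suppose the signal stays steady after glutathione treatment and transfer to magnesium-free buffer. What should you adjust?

Examine the coating recipe before increasing glutathione or detector gain. A majority of BTDS does not ensure degradability. On origami crystals, a coating from five parts BTDS and one part TEOS does not dissolve in glutathione, so your boxes may really be intact.

**Recoat.** Take 50 µL of fresh boxes at 50 nM. Add TMAPS at six times the molar amount of nucleobases, followed by neat BTDS at 125 times, with no TEOS. Rotate for four days, since stopping after several hours leaves individual origami unprotected. Crystals have their own 24-hour procedure.

**Verify.** One lab's result with a blend may not hold in another, so grow yours in parallel at the same dose and duration. Give each preparation three hours with or without fresh 10 mM glutathione, wash, and allow three hours in magnesium-free Tris-acetate-EDTA. Compare with bare boxes on a gel, which checks integrity independently of FRET.

**Choose.** Return to the plate reader with the BTDS-only boxes if just their reduced sample falls apart, and retire the blend unless it does likewise.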